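Chemical footprinting is meant to reveal which guanines in folded DNA are exposed, by cutting there. The modified base aminoallyl-dU also gets cut, through an unexplained reaction, and its bands can make protected regions look open. Any reactive readout risks producing imitations of what it measures.

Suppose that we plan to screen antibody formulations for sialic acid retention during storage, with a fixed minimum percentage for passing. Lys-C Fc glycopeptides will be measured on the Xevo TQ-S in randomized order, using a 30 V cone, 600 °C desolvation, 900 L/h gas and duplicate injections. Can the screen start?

Here the reactive readout is electrospray, and the imitation is a glycopeptide desialylated inside the instrument. It resembles storage damage, so a good formulation could fail. A modest cone voltage is no safeguard, because fragmentation on this instrument can be controlled by drying heat, gas flow and, to a smaller extent, capillary voltage. Before starting:

1. Inject a pure sialylated glycopeptide, recording its area P and the coeluting area D of the form missing one sialic acid.
2. Vary temperature, gas and capillary voltage factorially around 400 °C, 400 L/h and 3 kV.
3. Adopt the lowest D/(D + P) compatible with adequate signal.
4. Ramp cone and offset. If the ratio stays flat, tune them for sensitivity, and judge fragmentation by the ratio's size.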